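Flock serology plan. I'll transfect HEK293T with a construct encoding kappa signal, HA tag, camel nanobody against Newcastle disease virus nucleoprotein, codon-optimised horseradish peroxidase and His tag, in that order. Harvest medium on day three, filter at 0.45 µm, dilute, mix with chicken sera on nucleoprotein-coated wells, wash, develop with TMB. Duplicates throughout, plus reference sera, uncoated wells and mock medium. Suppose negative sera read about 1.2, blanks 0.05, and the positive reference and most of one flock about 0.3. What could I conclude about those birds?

Your assay is competitive, so a low reading should mean that serum antibodies have kept the nanobody off the nucleoprotein. After blank subtraction, 0.25 against 1.15 is about 78% inhibition. If calling those birds positive proved wrong despite good controls, the cause would have to be something in that flock's sera that the references lack.

One candidate is interference with the peroxidase, since serum and enzyme share an incubation. Azide added only to the field samples, or severe spoilage, could lower the signal. However, it would have to remove nearly four-fifths of the activity in most samples while sparing the others. Azide inhibition is largely reversible, and you wash before adding TMB, so this is unlikely with normally handled, diluted sera.

The other candidate is real antibody raised against a related avian paramyxovirus, since nucleoprotein is relatively conserved. That depends on your nanobody's epitope, but it would require widespread infection producing cross-reactive antibody that blocks as strongly as your positive reference. In chickens, Newcastle disease vaccination or infection is much more likely.

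You could reasonably conclude that most of that flock is seropositive for Newcastle disease virus nucleoprotein. This indicates earlier infection or vaccination with live or inactivated virus, or maternal antibody if the birds are only a few weeks old. It doesn't distinguish among those or establish current infection or protection. Check their ages and vaccination records, and use RT-PCR on swabs if you suspect active infection.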